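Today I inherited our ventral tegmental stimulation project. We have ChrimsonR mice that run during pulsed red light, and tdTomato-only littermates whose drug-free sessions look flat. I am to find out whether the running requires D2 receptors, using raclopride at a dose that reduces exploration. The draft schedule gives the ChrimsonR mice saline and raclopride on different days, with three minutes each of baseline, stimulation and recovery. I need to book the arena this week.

I need the tdTomato mice back on the schedule. Their flat traces tell me only how undrugged animals respond to the laser. Under raclopride, light delivery alone might raise movement, and I could mistake that for D2 independence. The laser-off minutes would never expose it.

Both groups will get both injections, counterbalanced with a washout, at matched power and with equal prior exposure. For every session I will take Δ as stimulation minus baseline in centimetres per minute, since percentages balloon when a mouse barely moves.

I will inspect the tdTomato data first, keeping saline and raclopride separate. Next I will calculate S, the mean ChrimsonR Δ minus the mean tdTomato Δ, within each treatment. I can say the effect survives only if the confidence interval for S(raclopride) sits above zero. Attenuation is tested by S(raclopride) − S(saline), so I will size the groups for that using pilot variability. If both groups speed up and the interval is wide, I will report the question as unresolved.

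The evidence for this artefact covers just one drug, dose and setup. My own dosed controls must tell me its size here.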